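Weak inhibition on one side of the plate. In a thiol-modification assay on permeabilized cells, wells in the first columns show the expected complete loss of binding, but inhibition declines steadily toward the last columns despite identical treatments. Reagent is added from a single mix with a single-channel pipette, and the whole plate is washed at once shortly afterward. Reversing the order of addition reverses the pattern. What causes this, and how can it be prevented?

The cause is almost certainly unequal reaction time. Wells are started one by one but stopped together, so the last ones get the shortest exposure and are incompletely modified. Reversal with the order of addition rules out a plate position effect. Reagent decay in the mix can add to the gradient, especially with MTS reagents, which hydrolyze within minutes at neutral pH.

- Give every well the same exposure. Add with a multichannel pipette, one column every 15 seconds, and stop in the same order at the same pace. With only a single-channel pipette, work in small timed blocks.
- Stop the reaction sharply with rapid washes or a few millimolar cysteine. For disulfide-forming reagents, wash the quencher out promptly, since it can reverse the modification.
- Keep the stock in ice-cold water or dry DMSO, as appropriate, and dilute it into buffer immediately before each block.
- If you only need complete inhibition, lengthen the incubation to several times the dispensing time, or raise the concentration.

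To check the fix, treat a whole plate with a dose giving about half inhibition, where timing errors show clearly. Any gradient remaining with equal exposure points to reagent decay, so make fresh dilutions more often. In real experiments, spread replicates and controls across the order of addition.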